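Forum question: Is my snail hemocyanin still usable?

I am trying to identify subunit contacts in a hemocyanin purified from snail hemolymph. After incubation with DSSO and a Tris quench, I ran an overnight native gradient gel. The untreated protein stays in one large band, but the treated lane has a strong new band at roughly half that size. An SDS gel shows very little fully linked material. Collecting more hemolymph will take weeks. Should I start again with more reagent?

Best answer: Keep the sample until you have seen it on a size-exclusion column. DSSO can leave a loosely associated complex assembled in buffer yet liable to split during native electrophoresis. Possibly it modifies lysines and weakens a contact without bridging it. That explanation is untested, and nobody knows how widespread the effect is, so your protein needs its own check.

1. Regard the difference between your two gel lanes as unconfirmed.
2. Pick a resin that separates the whole particle from species of half and double its mass. Inject quenched and untreated samples in turn, at similar concentrations, in a physiological buffer. Since shape influences elution, the untreated peak is your standard.
3. If the peaks coincide, collect the treated one for digestion. This result overrules the gel, even if the collected material splits on another gel.
4. If there are extra early or late peaks, save only cleanly resolved fractions of the whole particle. Start over only if these hold too little protein. If the control also breaks up on the column, switch to another solution measurement at your working concentration.
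5. Run both samples on SDS gels with and without reductant to tell disulfides from DSSO bridges. A faint fully linked band is acceptable. Links may form mainly within each half, and more reagent cannot join surfaces that lack suitable lysines.
6. If your subunits are identical, digest monomer and oligomer bands separately. Links from the reduced monomer lie within one chain. Assign a link between chains only when extracted ion intensities show it is absent from the monomer, because searches often miss peptides.

Finally, measure your links on any available structure. Most should be within about 26 Å between alpha carbons. Longer ones suggest flexibility, model error or other conformations. Missing links do not exclude a contact, and matching elution does not guarantee an unchanged conformation.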